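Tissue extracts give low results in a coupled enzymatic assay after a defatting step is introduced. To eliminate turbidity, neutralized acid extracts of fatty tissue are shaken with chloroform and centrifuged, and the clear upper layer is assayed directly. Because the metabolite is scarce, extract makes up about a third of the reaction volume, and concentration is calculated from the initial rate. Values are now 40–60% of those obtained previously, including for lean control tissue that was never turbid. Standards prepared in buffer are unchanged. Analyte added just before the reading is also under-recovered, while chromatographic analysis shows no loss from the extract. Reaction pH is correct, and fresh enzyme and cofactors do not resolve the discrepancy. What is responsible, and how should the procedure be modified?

The likeliest cause is dissolved chloroform inhibiting an assay enzyme. Even a clear aqueous layer holds up to about 0.8% by weight, and your large sample volume carries plenty into the reaction. This lowers the initial rate in extracts while sparing buffer standards, and explains the poor recovery of late spikes despite intact analyte.

1. Confirm it by shaking buffer with chloroform and assaying a standard in the aqueous layer, before and after purging with nitrogen. Inhibition that disappears on purging identifies the solvent.
2. Transfer extracts without disturbing the interface, then remove chloroform under a gentle nitrogen stream for 10 to 15 minutes, or briefly in a vacuum concentrator. Use room temperature, or up to 37 °C if the metabolite is stable, and restore the original volume.
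3. Check that spike recovery returns to about 90 to 110% and that lean tissue matches its earlier values. Take standards and blanks through the same procedure.

If inhibition persists, try fresh chloroform in case of a contaminant, or avoid it by centrifuging cold, drawing from beneath the fat and filtering. Hexane is another option, being far less soluble in water. Standard addition to each extract is the fallback, since dilution costs sensitivity.

Reassay affected extracts after solvent removal, because the inhibition varies too much for a single correction factor.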